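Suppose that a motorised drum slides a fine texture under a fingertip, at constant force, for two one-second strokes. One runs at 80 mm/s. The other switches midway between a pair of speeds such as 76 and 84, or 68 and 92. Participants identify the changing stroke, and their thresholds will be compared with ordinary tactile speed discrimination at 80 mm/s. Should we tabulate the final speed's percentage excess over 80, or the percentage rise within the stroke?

Notice that every pair brackets the reference. The task therefore offers two routes to a correct answer: sensing the transition, or sensing that one end of it differs from the reference. When a task can be solved from the smaller of two differences, quoting the larger understates sensitivity.

Take a participant whose ordinary threshold is 12 mm/s, or 15%. By attending only to how the strokes finish, she reaches threshold with the pair 68 and 92. The first measure gives 12/80, again 15%. The second gives 24/68, or 35%, because the numerator has doubled and the denominator has shrunk. We would conclude that touch registers changes poorly, although her precision is identical in both tasks.

If she instead compares the changes within the strokes, a model with independent, equal noise predicts a full step about 1.4 times her ordinary threshold. That model comes from visual motion, and adaptation in the skin might alter it, so the size of the distortion in touch needs checking.

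Tabulate the between-stroke difference, (final speed − 80)/80, beside the ordinary Weber fraction, with both read at the same accuracy. List the full step separately and label it. Finally, estimate the ratio of the two Weber fractions within participants, with a confidence interval. Values of about 0.7 to 1 are compatible with equal sensitivity, while a value reliably above 1 suggests a cost beyond scoring.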